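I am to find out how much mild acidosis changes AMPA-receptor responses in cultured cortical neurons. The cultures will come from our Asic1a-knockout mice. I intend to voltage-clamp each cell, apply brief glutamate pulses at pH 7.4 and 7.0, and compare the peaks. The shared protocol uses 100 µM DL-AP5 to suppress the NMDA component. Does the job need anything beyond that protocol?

A current recorded in mild acid can include a contribution from ASIC1a, and glutamate binds that channel and enlarges its response. The L-isomer in DL-AP5 does the same in transfected cells at pH 7.0. With wild-type neurons, then, both my agonist and my blocker could inflate something I would be calling an AMPA response. That is why pure D-AP5 is the default for acidosis work. Injury experiments need a knockout or PcTX-1 comparison as well, since even D-AP5 together with NBQX and LY341495 adds to ASIC1a-dependent death in oxygen- and glucose-deprived cortical cultures at pH 7.0.

But my cells are knockouts already. They have no ASIC1a homomers, and they cannot assemble 1a/2a or 1a/2b heteromers. The subunit on which this potentiation depends is missing, so DL-AP5 can simply do its usual job of suppressing NMDA current.

I'll follow the shared protocol with 100 µM DL-AP5 and report each cell's peak at pH 7.0 as a fraction of its peak at pH 7.4.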